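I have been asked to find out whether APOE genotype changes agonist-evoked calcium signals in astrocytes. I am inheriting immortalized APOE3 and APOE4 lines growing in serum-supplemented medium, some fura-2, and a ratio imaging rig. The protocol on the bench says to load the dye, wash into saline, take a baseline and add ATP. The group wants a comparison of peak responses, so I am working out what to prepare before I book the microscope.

A quick run could have me reporting equal peaks for cells that differ about two and a half times in serum. Taking serum away boosts calcium entry and release from the endoplasmic reticulum in APOE3 cells, while APOE4 cells hardly change. That takes only 2-5 minutes, so I cannot outrun it, and it lasts overnight, so I cannot wait it out. B27 will not prevent it either. Above all, I need complete serum on the cells while I record.

First, I will make phenol-red-free DMEM with 10% fetal bovine serum from one lot, held at pH 7.4 with HEPES. If the rig needs saline, I will put 10% serum into Krebs-HEPES.

After loading, I will wash three times in that solution and leave the cells in it for 20-30 minutes. This lets the dye de-esterify and covers recovery from any serum-free loading.

Next I will take a baseline at 37°C and apply 100 µM ATP. I must remember that both reservoirs need serum, including the one holding ATP.

Withdrawal gets its own coverslips. Some will go into serum-free saline, or medium with lipoprotein-deficient serum, five minutes before recording. Others will get that treatment and then five minutes back in complete serum.

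For analysis, I will subtract background at each wavelength and take R = F340/F380. I want resting R, the peak rise above rest, and the fraction of the rise remaining after 20 seconds. I will cover at least three passages and test the genotype-by-medium interaction.

This all rests on little evidence from one pair of lines, so I need to see APOE3 peaks rise reversibly while APOE4 peaks hold steady, then repeat with another lot. If peaks match, I will check the bath and dye saturation first. Serum is also not brain extracellular fluid. If we move to primary or stem-cell-derived astrocytes, I will try both baths and account for sex.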